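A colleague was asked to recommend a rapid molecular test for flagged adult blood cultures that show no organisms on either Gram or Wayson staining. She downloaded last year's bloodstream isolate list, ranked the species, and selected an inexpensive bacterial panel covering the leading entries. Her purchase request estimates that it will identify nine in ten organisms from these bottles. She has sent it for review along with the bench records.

Ranking all isolates is the natural first move, but the panel will only encounter those that both stains missed. Yeasts are missed so disproportionately that they may constitute half of these, usually Candida albicans, and a bacterial panel detects none of them.

That proportion may vary locally, so recalculate before buying. For each group, multiply its prevalence by the fraction missed on the original Gram, then by the fraction of those also missed on Wayson. Rescale the products to total one, and judge each panel's target coverage against that mix.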